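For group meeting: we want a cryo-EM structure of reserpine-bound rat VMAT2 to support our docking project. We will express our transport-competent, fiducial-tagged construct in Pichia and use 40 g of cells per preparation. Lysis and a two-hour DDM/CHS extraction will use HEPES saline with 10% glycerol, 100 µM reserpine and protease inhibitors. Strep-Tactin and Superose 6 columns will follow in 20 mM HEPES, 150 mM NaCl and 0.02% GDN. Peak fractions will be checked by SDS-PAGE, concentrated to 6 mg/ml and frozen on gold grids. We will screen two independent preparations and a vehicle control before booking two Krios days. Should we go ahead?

We are relying on reserpine binding during lysis and extraction, then staying bound through two columns without free drug. That retention is plausible once the tight complex has formed, because release is extremely slow. Forming it is the difficulty. Reserpine binds the cytoplasm-facing state of VMAT2, and a proton gradient strongly accelerates that binding. Breaking the cells dilutes the ATP that sustains the gradient, and DDM, in extracting the transporter, destroys the sealed compartments that hold it. We would be offering the drug just as we remove the conditions that favour its capture.

Could 100 µM for two hours compensate? Possibly, but reserpine is poorly soluble and will partition into DDM/CHS micelles, so its free concentration may be much lower. Any loosely bound drug could then wash away in GDN. We cannot predict the occupancy, but a well-behaved, largely empty transporter looks like a serious risk, though findings on this vary from lab to lab.

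The fiducial could restrict conformational changes, although transport competence argues against that. Glycerol would reduce image contrast, but the columns remove it, and CHS and GDN are more likely to preserve the fold than damage it. Our checks are less reassuring, since SDS-PAGE, gel filtration and screening images could all look excellent for empty protein, and the vehicle comparison is unlikely to resolve a ligand at screening resolution.

We should go ahead with the loading step moved earlier, treating live, glucose-fed Pichia with reserpine for about an hour before harvest, while their internal compartments are still acidic. Because drug entry into yeast is uncertain, we should first try this on a small culture and compare radiolabelled dihydrotetrabenazine binding to equal amounts of purified treated and vehicle protein. If the vehicle sample binds well and the treated sample is almost completely blocked, we can commit the 40 g preparations and screen for the Krios.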